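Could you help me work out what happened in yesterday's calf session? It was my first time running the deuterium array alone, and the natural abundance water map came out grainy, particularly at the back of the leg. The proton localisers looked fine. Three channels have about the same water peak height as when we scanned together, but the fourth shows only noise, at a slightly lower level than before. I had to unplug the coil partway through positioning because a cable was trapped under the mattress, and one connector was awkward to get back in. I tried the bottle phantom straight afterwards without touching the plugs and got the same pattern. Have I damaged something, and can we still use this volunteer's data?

Most likely the awkward connector isn't fully seated, and you haven't damaged anything. No signal with slightly lower noise suggests that the channel's preamplifier is disconnected or unpowered. The phantom result points to hardware, and the localisers looked fine because they use a separate proton path.

I'd check these in order.

1. Look for a loose plug or bent pin. With the coil out of the bore, unplug it and inspect both halves. If the contacts are straight and level, reconnect it squarely until it latches and repeat the phantom scan. Four normal peaks mean it's fixed. If a pin is bent or pushed back, leave it for whoever maintains the coil, as it's usually a small repair.
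2. If the channel stays dead, suspect the trapped cable and look for crushing or kinks. If it looks sound and your system allows it, swap that channel's connection with a good one. A fault that follows the element lies in the coil, its cable or its preamplifier.
3. If the fault stays with the socket, it's in the interface or receiver and needs the service engineer.

Unless reseating restores it, keep the coil off people until it's checked, since a bad connection can also affect detuning and cause local heating. Either way, tell the coil's custodian what happened and send them the per-channel spectra.

The volunteer's data are probably partly usable. Save the raw data before the scanner overwrites them, then reconstruct without channel four, which only adds noise. Regions near the working elements should be fine, but you can't recover the missing sensitivity at the back, so gastrocnemius and perhaps soleus may fail your usual SNR threshold. Don't use this map as a concentration reference for four-channel scans. If you need that or the posterior muscles, rescan, which is easy if no tracer was given.

In future, a quick unlocalised spectrum from each channel after any replugging will catch this in seconds.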